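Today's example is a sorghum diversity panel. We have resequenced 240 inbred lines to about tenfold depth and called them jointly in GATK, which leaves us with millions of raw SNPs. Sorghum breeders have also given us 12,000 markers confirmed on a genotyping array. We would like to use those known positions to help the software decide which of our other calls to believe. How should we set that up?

Most people would hand all 12,000 markers to variant quality score recalibration as training and truth. But an array confirms that a polymorphism exists, and your reads may still measure it badly. The model learns from your annotations, so poorly called markers teach it to accept artifacts. A 99.9% tranche then lowers the cutoff to retain nearly all those markers, admitting many likely false SNPs. So first extract the markers from your raw calls and drop any with QD < 2, FS > 60, MQ < 40 or SOR > 3. Use the survivors as both training and truth, and recalibrate the raw callset.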